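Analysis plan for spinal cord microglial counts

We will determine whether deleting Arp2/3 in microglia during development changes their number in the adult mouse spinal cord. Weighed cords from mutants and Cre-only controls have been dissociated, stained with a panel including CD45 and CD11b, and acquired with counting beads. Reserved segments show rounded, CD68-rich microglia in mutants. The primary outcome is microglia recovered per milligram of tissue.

Developmental Arp2/3 loss can leave reactive microglia CD45-low while a subset becomes markedly CD11b-low, so counting only CD11b-bright events could falsely indicate depletion. We will therefore examine live, single CD45-low cells negative for CD3, CD19, Ly6C and Ly6G at every CD11b intensity. If two populations resolve, we will sum their bead-corrected counts, divide by tissue mass, and also report low/(low + high) per animal. No CD45 increase will be assumed. Because the evidence is slight and may not extend to cord, we will score CD11b among parenchymal PU.1-positive cells in the reserved segments.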